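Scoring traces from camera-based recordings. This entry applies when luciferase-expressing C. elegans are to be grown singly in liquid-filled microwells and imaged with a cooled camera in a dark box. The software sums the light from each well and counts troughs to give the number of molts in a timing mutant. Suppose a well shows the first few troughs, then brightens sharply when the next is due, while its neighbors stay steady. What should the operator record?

A molt normally dims a well because the larva stops ingesting luciferin, but a defective molt can come with a steep rise instead. In the liquid assay of lin-28; lin-46 double mutants, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle. A trough counter misses that event, and an operator can easily mistake it for vulval bursting, which also adds light. The link is not established for other strains or molts, so your animal needs inspection.

Flag the well as a suspected defective molt, numbering the event by its order in that trace. End acquisition after the rise and recover the worm, keeping its well identity. Also collect animals of the same genotype that dipped normally in that array, or wild type if none did. Using differential interference contrast microscopy, look at the head for attached mouth cuticle or a torn pharynx, and at the vulva for rupture.

Hold any entry of bursting, death or early cessation of molting until you have looked. Then correct the software's output, listing completed and attempted molts separately with the culture conditions.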